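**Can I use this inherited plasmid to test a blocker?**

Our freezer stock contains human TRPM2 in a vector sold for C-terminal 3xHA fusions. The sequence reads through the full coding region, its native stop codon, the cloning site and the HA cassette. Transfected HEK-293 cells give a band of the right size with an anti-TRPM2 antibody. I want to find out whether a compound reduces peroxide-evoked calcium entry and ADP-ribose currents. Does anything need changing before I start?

**Best answer**

You can use the plasmid as it is. That kind of vector causes trouble when human TRPM2 is translated through into all three HA repeats. The resulting fusion gets to the surface but barely responds to peroxide and carries much smaller currents, and the remedy is to end it after one repeat. In your clone, the native stop comes before the cassette. The repeats are not translated, so you are expressing the ordinary untagged channel.

A standard blocker experiment will do.

1. Transfect TRPM2 and empty vector in parallel, with a fluorescent marker to identify transfected cells. Keep the DNA amount and expression time the same.
2. Load the cells with Fura-2 and preincubate with compound or vehicle, matching the solvent concentration. Check that the compound does not itself fluoresce at your wavelengths.
3. Record a baseline, then apply the same concentration of fresh H2O2 to every group. Measure the change in the 340/380 ratio over a fixed interval. The empty-vector cells show how much of it is independent of TRPM2.
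4. Make whole-cell recordings with fixed pipette concentrations, such as 0.2 mM ADP-ribose and 1 µM free calcium. Divide peak current by capacitance when comparing cells.
5. Once the current is stable, apply the compound and then wash it out. Run vehicle recordings of equal duration so that you do not mistake rundown for block.
6. Subtract background current and calculate percent inhibition as 100 × (1 − current with compound / current before compound). Repeat across concentrations and independent transfections.

Give the recordings most weight when claiming channel inhibition, because a compound that scavenges peroxide can lower the calcium signal without acting on TRPM2. For blots, keep using your anti-TRPM2 antibody, since this protein has no HA epitope to detect.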